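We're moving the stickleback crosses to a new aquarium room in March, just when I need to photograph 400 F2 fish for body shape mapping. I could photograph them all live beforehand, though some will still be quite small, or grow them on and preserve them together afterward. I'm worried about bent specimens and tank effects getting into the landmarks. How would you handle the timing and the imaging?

I'd grow them on and preserve them together, since small fish add allometric noise and live fish are harder to pose. The exception is if most will reach about 30 mm by March, in which case preserve them before the move.

1. Split each family across at least two tanks at equal density, recording old and new tanks. Move everyone in the same week.
2. At about 35 to 40 mm, fast them for a day, euthanise in buffered MS-222, assign IDs and put fin clips in ethanol before any formalin exposure.
3. Fix them straight and flat in a single layer in 10% buffered formalin for at least 48 hours, then step into 70% ethanol. Crowded jars bend fish. Alizarin staining helps with bony landmarks.
4. Photograph left sides in random order after equal storage time, using a copy stand, scale bar and fixed settings. Repose and redigitise 30 to measure error.
5. Include centroid size, sex, family and tank in the analysis. If a principal component shows arching, correct it with the unbend function in tpsUtil, so digitise a few extra midline points.

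If losses during the move are a real risk, move a couple of tanks a week early as a trial, bringing mature filter media with them.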